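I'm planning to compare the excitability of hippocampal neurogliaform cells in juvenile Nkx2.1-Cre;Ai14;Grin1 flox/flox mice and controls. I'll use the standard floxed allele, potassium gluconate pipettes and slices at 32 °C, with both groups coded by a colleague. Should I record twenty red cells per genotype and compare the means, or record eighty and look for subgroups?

Experimenter bias is the usual worry, but your colleague's coding covers that.

You are letting a label vouch for a deletion. That misleads when many labelled cells keep the function, since they pull the mutant average towards normal. It happens when Htr3A-Cre is used on this allele: only about a quarter of labelled neurogliaform cells lose all synaptic NMDA current, and half retain NMDA/AMPA ratios above 1, even in the third week. That cross needs every cell classified, with escapers serving as controls.

Your driver, however, is Nkx2.1-Cre, which gives nearly complete loss with this allele in your cell type. There is no sizeable unaffected subgroup to find. Take the first option: patch red cells, pool them within each genotype, and compare as usual.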